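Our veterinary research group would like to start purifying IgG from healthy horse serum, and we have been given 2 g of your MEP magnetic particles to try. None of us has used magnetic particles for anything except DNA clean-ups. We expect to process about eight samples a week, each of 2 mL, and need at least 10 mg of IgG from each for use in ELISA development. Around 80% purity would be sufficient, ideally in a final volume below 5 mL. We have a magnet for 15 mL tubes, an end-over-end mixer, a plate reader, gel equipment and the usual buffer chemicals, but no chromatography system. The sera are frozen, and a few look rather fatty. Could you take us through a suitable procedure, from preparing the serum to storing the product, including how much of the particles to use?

Start with 400 mg of particles per 2 mL of serum, which contains roughly 20 to 30 mg of IgG. This assumes a working capacity near 50 mg/g, so try one sample first and keep every fraction.

Elute generously and concentrate afterwards, because weak buffer in a thick MEP slurry can leave most IgG bound. This varies between labs, and stronger acetate costs purity, so compare 0.05, 0.25 and 0.5 M on aliquots at step 5 and keep the weakest that gives enough IgG.

1. Thaw the serum and spin at 10,000 g or more for 15 minutes at 4 °C. Collect from beneath any fat, repeating if milky.
2. Wash the particles twice with PBS, pH 7.4. Unlike DNA beads, they should never be air-dried.
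3. Add the serum and 6 mL of PBS, rotate for 30 minutes, then magnetise until clear and remove the liquid.
4. Wash three times with 10 mL of PBS, resuspending fully and draining well.
5. Elute twice for ten minutes at about 20 mg of particles per mL (two tubes, 10 mL each), provisionally in 0.5 M acetate (0.08 M sodium acetate plus 0.42 M acetic acid, adjusted to pH 4.0). Neutralise immediately to pH 7 to 8, which at this strength takes about a quarter volume of 2 M Tris base.
6. Remove stray particles, then use a 30 kDa spin concentrator to exchange into PBS and get below 5 mL. Measure A280 (1.4 for 1 mg/mL at 1 cm) and run a gel.
7. Freeze in aliquots, dialysing into PBS first if you plan amine labelling.

If IgG remains unbound, use more particles, and if it stays bound, elute again before trying pH 3.5. Excess albumin usually responds to a wash containing 25 mM sodium caprylate.

Run two sets of four weekly. Between uses, strip at pH 3, rinse and refrigerate in 20% ethanol, checking a blank elution for carryover between horses.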